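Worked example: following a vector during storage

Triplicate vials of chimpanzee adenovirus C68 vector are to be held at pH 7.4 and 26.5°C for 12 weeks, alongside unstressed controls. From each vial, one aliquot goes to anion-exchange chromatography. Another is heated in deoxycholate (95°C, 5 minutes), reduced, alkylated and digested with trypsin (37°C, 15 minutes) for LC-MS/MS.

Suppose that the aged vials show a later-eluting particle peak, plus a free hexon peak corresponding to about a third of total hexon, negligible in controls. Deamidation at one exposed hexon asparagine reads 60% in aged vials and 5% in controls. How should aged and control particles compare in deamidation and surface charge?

Deamidation converts a neutral asparagine into aspartate or isoaspartate, each negatively charged at this pH. A capsid contains 720 hexon polypeptides, so extensive conversion at even one exposed site adds hundreds of charges.

The digest was made from unfractionated material, so the 60% figure averages particle-bound and free hexon. Could the free hexon account for the increase, leaving the particles unchanged? A mass balance sets the limits.

Free hexon makes up about one third of the total. Even if it were completely deamidated, it would supply only about 33 of the 60 percentage points. The remaining 27 would have to come from the two thirds still in particles, making those about 40% deamidated. At the other extreme, with no deamidation in free hexon, the particles would be about 90% deamidated. Control hexon is nearly all in particles, so its 5% applies directly. Even the lowest aged value is about eight times the control.

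Heating and digestion can cause some deamidation, but both sets of samples receive the same brief treatment, and the control reading limits that contribution to about 5%.

An increase of 35 to 85 percentage points across 720 copies corresponds to roughly 250 to 600 extra negative charges per particle from this site alone. The chromatography agrees independently: the particle peak is separated from free hexon, and its later elution indicates tighter binding to the positively charged column.

The aged particles are therefore substantially more deamidated, at least about 40% at this site against 5%, and have a more negatively charged surface than the controls.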